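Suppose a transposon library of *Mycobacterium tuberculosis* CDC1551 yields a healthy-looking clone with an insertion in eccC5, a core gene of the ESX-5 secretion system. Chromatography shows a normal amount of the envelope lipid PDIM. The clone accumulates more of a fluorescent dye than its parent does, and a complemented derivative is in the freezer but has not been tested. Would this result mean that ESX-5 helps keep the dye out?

The striking detail is that this clone is alive. Recovering a mutant in an essential gene favors suppressors, so it may differ from its parent in more than the insertion.

Write the observed difference as the effect of the insertion plus any effect of the background. Working complementation removes the first term and leaves the second. Comparing the complemented strain with the parent therefore exposes the background, provided that the assay can detect it.

PDIM chromatography detects only one lipid. Viable ESX-5 core mutants can make PDIM yet stay hypersensitive to ampicillin plus clavulanic acid after complementation. The evidence is thin and comes from CDC1551 transposon mutants, the same kind as this clone. The test follows from that.

1. Grow the immediate parent, mutant and complemented strain to an OD600 of 1.0. Verify restored PE_PGRS secretion, since failed complementation would leave both terms in place.
2. Spot 5 µl of each, undiluted and diluted 10-fold and 100-fold, on 7H10 with and without 30 µg/ml each of ampicillin and clavulanic acid. The inhibitor keeps the native beta-lactamase from masking a leak.
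3. Incubate triplicate plates. The parent should tolerate the drugs, and a known leaky control should not.
4. If all three strains tolerate them, confirm that eccC5 is inactive. If only the mutant is hypersensitive, attribute that to the insertion. If the complemented strain is also hypersensitive, treat the background as defective.

An outer membrane leak is one possible cause, as are changes in beta-lactamase activity or peptidoglycan. If your conclusion depends on a leak, measure ethidium bromide uptake by flow cytometry, adapting the *M. marinum* conditions of 20 µM for 60 minutes at room temperature. Uptake above the parent's supports a leak, while normal uptake leaves the cause open.

Sequence or rebuild the clone if its background is defective, and credit ESX-5 with excluding the dye only if complementation reverses the accumulation.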